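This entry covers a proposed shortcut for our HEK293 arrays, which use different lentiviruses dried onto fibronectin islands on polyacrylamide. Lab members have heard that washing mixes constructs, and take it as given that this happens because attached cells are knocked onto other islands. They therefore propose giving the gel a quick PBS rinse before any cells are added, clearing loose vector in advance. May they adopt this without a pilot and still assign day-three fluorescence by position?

No. Rinsing before seeding also increases cross-contamination. Dislodged cells are only one possible explanation for the effect of a later wash, and liquid may also carry vector between islands.

1. **Leave the fresh print unrinsed.** The absence of cells does not make a wash safe.
2. **Seed at 40% confluence and wait 30 minutes at room temperature.** This gives the cells time to attach.
3. **Incubate at 37 °C and 5% CO₂ in the seeding medium.** Washing off floaters would also increase mixing.
4. **Inspect islands before averaging.** A few cells can still express a neighbour's construct, so exclude sub-regions with unusual brightness or a discordant time course.
5. **Test any proposed rinse, however gentle.** Print adjacent islands in two colours, plus vector-free islands, and compare rinsed and unrinsed replicates from that run. After two to three days, the fractions of wrong-colour cells on printed islands and fluorescent cells on vector-free islands reveal the mixing.

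Keep the PBS rinse out of the protocol unless it wins that comparison.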